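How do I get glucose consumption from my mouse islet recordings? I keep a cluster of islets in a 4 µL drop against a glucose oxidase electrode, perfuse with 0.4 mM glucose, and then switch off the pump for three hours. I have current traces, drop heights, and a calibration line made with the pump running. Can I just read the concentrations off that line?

You could badly underestimate consumption. Your electrode senses hydrogen peroxide, which can build up in still liquid while glucose falls.

Some rigs barely suffer, so check yours with an enzyme-free electrode and islet-free drops. If peroxide is substantial, model it as a second species. Multiply background-subtracted current by the fraction of volume remaining, then fit a·exp(−kP·t) + c·exp(−kt). Measure kP, peroxide clearance, by stopping flow on peroxide alone. The other constant, k, describes glucose removal by islets and sensor together, so subtract the sensor's share. Validation is limited, so assay some harvested drops too.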